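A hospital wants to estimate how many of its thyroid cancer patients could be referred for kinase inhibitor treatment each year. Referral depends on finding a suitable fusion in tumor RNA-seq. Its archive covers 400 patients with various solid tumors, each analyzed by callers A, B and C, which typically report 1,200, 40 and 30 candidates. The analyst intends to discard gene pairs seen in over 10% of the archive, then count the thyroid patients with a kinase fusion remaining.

Caller A reports at least thirty times as much as either companion, so its errors will dominate the archive. Suppose the callers falsely report a given pair with probabilities a, b and c. If they err independently, a patient lacking the fusion gets at least one call with probability

1 − (1 − a)(1 − b)(1 − c).

This is never below the worst caller's rate. At least two false calls occur with probability

ab + ac + bc − 2abc.

For illustration, set a = 0.2 and b = c = 0.01. The first expression is about 22%, and the second about 0.4%. A driver truly present in 3% therefore fails the pooled cutoff, erasing its carriers from the referral estimate, but passes easily when agreement is required.

Hence retain caller labels, demand two votes per sample, and only then calculate frequency as patients with two votes divided by 400. Keep the cutoff well above true driver prevalence, exempt known pathogenic pairs with two votes, and review their single calls before counting referrals.

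Independence is only an assumption. Inspect each caller's frequencies for shared errors, and verify that confirmed carriers survive even without the exemption.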